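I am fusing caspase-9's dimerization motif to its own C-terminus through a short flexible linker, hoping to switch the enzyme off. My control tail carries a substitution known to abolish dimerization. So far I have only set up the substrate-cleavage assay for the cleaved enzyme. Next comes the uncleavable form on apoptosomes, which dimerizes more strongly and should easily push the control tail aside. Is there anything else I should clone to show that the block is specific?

Clone a scrambled tail with the same composition and linker, moving the contact residues out of register. Your substitution damages both partners in a dimer, but the mutant tail meets an intact site at high local concentration and may inhibit completely. Stronger dimerization may not rescue it, because whatever grips the partner better may also grip its mimic better.

Compare equal concentrations of unfused, native-tail and scrambled-tail uncleavable enzyme on apoptosomes in your final buffer. Call the block specific if the native tail inhibits and the scramble matches unfused enzyme.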